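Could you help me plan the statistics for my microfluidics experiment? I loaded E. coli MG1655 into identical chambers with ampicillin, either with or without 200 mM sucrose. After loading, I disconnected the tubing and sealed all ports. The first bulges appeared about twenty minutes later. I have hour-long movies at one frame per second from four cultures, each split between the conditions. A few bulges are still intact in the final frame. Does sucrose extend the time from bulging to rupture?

You can answer that with an ordinary survival comparison. Microfluidic lifetimes can mislead when medium keeps flowing past the cells, since flow can detach bulges that then stop growing and persist. Your ports were sealed well before bulging began, and both groups used identical chambers. Flow therefore cannot explain a difference, and your sucrose-free chambers are the right control.

Start each clock when the fitted bulge radius passes a fixed, resolvable value such as 0.2 μm, and stop it at rupture. Where a cell has several bulges, use the first to burst. Tally events shorter than one second separately. Keep the bulges that are intact in the last frame as censored observations, because removing them would shorten your estimate.

Draw a Kaplan–Meier curve for each condition and compare them with a log-rank test stratified by culture. Lifetimes tend to be strongly skewed, so report the difference in medians with a bootstrap interval. If sucrose consistently lengthens survival across your cultures, you can report that it delays rupture under these conditions.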